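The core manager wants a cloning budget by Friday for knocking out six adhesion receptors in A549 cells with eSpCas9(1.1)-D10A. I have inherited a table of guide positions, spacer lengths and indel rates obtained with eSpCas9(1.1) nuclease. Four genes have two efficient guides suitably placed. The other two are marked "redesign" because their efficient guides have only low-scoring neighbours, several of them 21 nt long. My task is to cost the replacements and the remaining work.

Before pricing replacements, I need to know whether we need any. Those labels come from the nuclease, yet our editor is a paired nickase. Low-scoring guides, extended spacers included, can make excellent partners with the matching D10A. We may already own good pairs for both flagged genes, and better pairs for the other four.

The first budget line is therefore a direct pair screen. For each gene I will count all opposite-strand, PAM-out combinations up to about 100 bp apart, regardless of indel rate or spacer length. With single-guide and non-targeting controls, that requires 3 × (pairs + guides + 1) wells, all with eSpCas9(1.1)-D10A and equal total DNA. I will cost a transfection reading around day 3 and receptor staining around day 10, to rank by (knockout fraction − background) / transfected fraction. Repeating and sequencing the leaders comes next.

The evidence is too thin to predict how many guides will recover, so redesign stays as a contingency. We will spend it only where every pair is weak and ordinary or Sniper D10A also disappoints.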